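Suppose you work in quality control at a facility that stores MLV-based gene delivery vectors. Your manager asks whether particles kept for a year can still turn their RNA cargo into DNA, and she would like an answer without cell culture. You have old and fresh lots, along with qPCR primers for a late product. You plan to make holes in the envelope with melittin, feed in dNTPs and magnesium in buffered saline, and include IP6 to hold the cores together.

With that plan, even your fresh lot may look dead. Permeabilized MLV also needs ribonucleotides at millimolar levels to copy its genome efficiently. So put 6.7 mM neutralized ATP or CTP in every reaction, and only then compare the lots. Could you use GTP or UTP, or simply more IP6? Those give you stable cores that still make little DNA, which is why counting surviving cores cannot tell you about activity. Nobody yet knows the mechanism, and other buffers may behave differently, so first try your fresh lot with and without the supplement.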